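Induced protein destruction is meant to show how cells behave without a protein. Applied to yeast securin, which both activates and holds back the enzyme that parts chromosomes, it can make them part early, whereas deleting the gene makes them late. A residue of securin probably still performs the activating task.

Receptor engineering has a comparable gap between intent and outcome. A plant receptor altered to obey a new chemical is expected to ignore its natural hormone. At high concentrations the hormone still works weakly, probably because some binding survives the alteration. In neither case is reduction equivalent to removal.

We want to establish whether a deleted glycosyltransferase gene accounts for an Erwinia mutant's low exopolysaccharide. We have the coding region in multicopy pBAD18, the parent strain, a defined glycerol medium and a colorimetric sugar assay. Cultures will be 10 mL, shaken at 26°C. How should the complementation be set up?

Withholding arabinose is also only a reduction. Stray transcription leaves some enzyme, as degradation leaves some securin, and high copy number amplifies it as concentration amplifies feeble binding. An uninduced "negative" could look normal, and the right gene could be discarded because induction adds nothing.

The parallels do not tell us what induction itself will do. In fact, 0.2% arabinose can drive polysaccharide down to mutant levels where leakage alone restores it. This rests on one gene and has no known mechanism, so test both conditions.

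Put the construct and the empty vector separately into mutant and parent. From arabinose-free starters, grow each with zero and 0.2% arabinose, preferably adding 0.0002%, 0.002% and 0.02%. Omit glucose, which suppresses useful leakage. Measure polysaccharide per cell at equivalent growth phases, and accept reproducible uninduced rescue as complementation. Discount a failure at any dose where the construct harms the parent.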